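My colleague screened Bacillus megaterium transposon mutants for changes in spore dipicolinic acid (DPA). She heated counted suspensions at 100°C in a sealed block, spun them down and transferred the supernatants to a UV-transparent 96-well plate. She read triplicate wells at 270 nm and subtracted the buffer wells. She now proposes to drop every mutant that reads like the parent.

She could discard the very mutants she wants. Other absorbing substances can make DPA-deficient spores read normally, and triplicate wells merely repeat that bias. Whether this species does so needs checking.

For each preparation, she should keep an equal aliquot at 37°C while its partner boils, then report both supernatant readings and their difference. A high unboiled value that barely rises is the warning sign. Before dropping any mutant, she should assay both supernatants by terbium fluorescence (excitation 270 nm, emission 545 nm) against matched standards, trusting that result if added DPA is recovered.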